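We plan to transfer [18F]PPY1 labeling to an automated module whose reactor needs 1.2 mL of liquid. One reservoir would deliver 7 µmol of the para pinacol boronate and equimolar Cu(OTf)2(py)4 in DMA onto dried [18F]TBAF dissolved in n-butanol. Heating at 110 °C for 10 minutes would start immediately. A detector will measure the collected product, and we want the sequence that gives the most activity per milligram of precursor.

Collected activity equals starting activity × conversion × recovery × fraction undecayed. Five extra minutes multiply the last term by 0.5^(5/110), or 0.97, so a relative conversion gain above about 3% repays the delay.

In 600 µL of 1:2 n-butanol:DMA, stirring copper with fluoride first roughly doubles this precursor's conversion at 7 µmol, giving about 1.9 times the product. Using 12 µmol instead achieves less.

At your larger volume, confirm the gain with duplicates against matched single-reservoir runs. Start with separate reservoirs: deliver copper, stir for 5 minutes at room temperature, then deliver boronate and heat.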